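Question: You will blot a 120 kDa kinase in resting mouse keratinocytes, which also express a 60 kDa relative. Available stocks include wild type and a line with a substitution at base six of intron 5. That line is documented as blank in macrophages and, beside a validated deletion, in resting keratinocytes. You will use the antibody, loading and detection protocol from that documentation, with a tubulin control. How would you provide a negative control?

Model answer: The obvious worry is cross-reaction with the relative, but at half the size it would run well clear of the kinase.

A subtler issue is relying on a one-base change for complete absence. Partial defects can leave products that emerge in another setting or a more sensitive assay. Thus the Atchoum splice mutant, reported to lack GCN2 in macrophages, shows it in fibroblasts, probably because some productive splicing continues. A real band could then be dismissed as background.

That error requires a detectable remainder under the conditions actually used. Here the mutant already matches a deletion in the same cell type and state, with the same antibody and detection. A blank is therefore the right prediction. Use the splice-mutant keratinocytes as the negative control, load them equally beside wild type, and follow the existing protocol.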